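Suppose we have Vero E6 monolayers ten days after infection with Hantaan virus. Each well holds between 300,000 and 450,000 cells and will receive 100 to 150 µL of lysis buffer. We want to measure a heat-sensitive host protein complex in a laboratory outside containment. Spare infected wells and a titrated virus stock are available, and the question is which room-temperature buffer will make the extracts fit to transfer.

Consider what produces a negative infectivity result. Either the treatment destroyed the virus, processing lost it, or the assay missed it. Each step follows from securing the first explanation and excluding the others.

Destruction happens amid cellular material, which might shield virus or use up detergent. The mechanism is unsettled, but the consequence is that neither denaturing strength nor activity against stock predicts success. Unheated 1% SDS inactivates free hantavirus efficiently yet leaves monolayers infectious after 30 minutes. We therefore start with 0.5% NP-40 for 30 minutes, which can leave none detectable, and we do not substitute Triton. Above all, we test infected cells in the complete buffer. Our hardest case is 450,000 cells in 100 µL, so we replicate that.

Next, leftover detergent would harm the cells used to detect survivors. We remove it by two rounds of dilution and 100-kDa ultrafiltration. Since this could lose virus, saline-treated infected cells undergo identical handling. Since micelles may stay behind, we also add a little virus to processed uninfected lysate. Both controls must grow.

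Survivors may be rare, so we culture the retained material on fresh cells for at least 7–9 days, ideally passaging further. Hantaviruses cause little visible damage, so we examine the supernatant by immunostained plaque assay.

Because survivors multiply, the final titre cannot reveal the fraction killed. The result is pass or fail, and any positive replicate means failure. Only direct titration supports a number. For a negative cell-free sample, the log reduction is at least log10(control titre / detection limit). A control 10,000 times the limit thus demonstrates at least four logs, and says nothing about rarer survivors.

Finally, a pass is bounded by assay sensitivity, and the evidence favouring NP-40 is narrow. We seek biosafety approval for the tested conditions alone and revalidate any change, including added heat.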